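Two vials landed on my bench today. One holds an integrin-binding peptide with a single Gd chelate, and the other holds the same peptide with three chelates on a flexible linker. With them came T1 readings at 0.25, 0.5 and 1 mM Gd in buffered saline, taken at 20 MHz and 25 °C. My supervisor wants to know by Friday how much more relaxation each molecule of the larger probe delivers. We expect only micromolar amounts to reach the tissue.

I could fit two lines and be finished, but that assumes relaxivity near 1 mM is the same as at micromolar levels. If either peptide sticks to itself, it will tumble more slowly in the stronger solutions, and r1 could be up to about twice its dilute value. Three neighboring points would probably still look straight. If only the monomer does this, I would badly undersell the larger probe.

So the real job is to cover two decades and see whether r1 holds still.

1. I will assay both stocks for Gd, then make 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM solutions, provided everything dissolves.
2. I will make the blank and the weakest solutions three times. Their rates are close together, and a slightly wrong blank would give me a fake trend going as 1/c.
3. For every tube, I will compute (1/T1 − 1/T1 of buffer)/c, with times in seconds and c in mM Gd, and plot it with error bars on a log concentration axis.
4. A flat plot lets me use the usual slope. A rising one means showing the curve, stating concentrations and using the dilute plateau. If it never levels off, I will call my lowest trustworthy value a likely upper limit.
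5. I will multiply the larger probe's r1 by three and divide by the monomer's, using the reliable values nearest tissue levels.

If the monomer keeps up with the larger probe per Gd, I will be suspicious and try to get a field profile of a concentrated tube. Even a small hump around 40 MHz would point to slow assemblies. The flexible probe might show none despite its mass.

Ours may not associate at all, since the idea rests on indirect evidence from a few peptides. Friday's report should also say that buffer numbers do not establish performance on the integrin or in tissue.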